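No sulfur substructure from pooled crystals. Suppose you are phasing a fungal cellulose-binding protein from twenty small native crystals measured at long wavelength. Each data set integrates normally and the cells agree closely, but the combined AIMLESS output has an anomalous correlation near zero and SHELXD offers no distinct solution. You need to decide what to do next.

Re-merge all the unmerged data with phenix.scale_and_merge before you exclude a crystal or collect another. A blank merged file does not prove that the measurements are blank. Ric-8A data that give virtually no true sites after AIMLESS at largely default settings give about 90% of them after Phenix merging. This holds for Ric-8A with little radiation damage, so treat it as the first remedy to try on your protein and judge it by the checks below.

Include the sets that show nothing individually. Where sweep lengths differ greatly, reduce minimum_datafile_fraction from 0.30 to 0.05 so that short ones are retained.

See whether the half-set anomalous correlation improves. Then repeat SHELXC/D with up to 10,000 trials, truncating where d″/σ is about 1.3–1.4. A real solution should stand apart on the CCall against CCweak plot and give an interpretable map after density modification.

If the correlation is strong but no sites emerge, switch to another search program, such as PRASA. If it stays weak, collect long helical sweeps at low dose from your best crystals.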